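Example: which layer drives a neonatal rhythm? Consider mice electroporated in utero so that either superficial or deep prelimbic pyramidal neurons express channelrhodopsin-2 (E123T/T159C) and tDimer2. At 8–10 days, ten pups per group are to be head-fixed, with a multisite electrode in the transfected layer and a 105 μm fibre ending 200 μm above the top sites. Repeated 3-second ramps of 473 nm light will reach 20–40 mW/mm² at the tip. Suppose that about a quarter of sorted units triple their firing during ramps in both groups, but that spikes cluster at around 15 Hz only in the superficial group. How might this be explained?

Blue light can warm tissue and generate electrode artefacts, so the first question is whether the extra firing reflects channelrhodopsin at all. A 105 μm fibre has a face of about 0.0087 mm², making the peak output only about 0.17–0.35 mW. A 3-second ramp at that power should warm tissue by roughly a tenth of a degree or less, whereas tripled firing would plausibly require degrees. Photoelectric artefacts follow the light waveform, so a smooth ramp produces mainly a slow offset that spike filtering removes. It supplies neither sortable action potentials nor a 15 Hz timing signal. Opsin-free pups would provide a direct check, but light alone is an unlikely explanation.

Such errors need not cancel between groups, because the recording sites differ, and so might the effective stimulation. Targeting different layers requires electroporation on different embryonic days, which can change the number of expressing cells and their opsin levels. The deep group could then lack a rhythm simply through weaker drive. However, the fibre sits at the same distance from the sites in both groups, and a similar fraction of units shows a similar rise in firing. The large shortfall needed for that explanation is therefore unlikely, and the deep group also shows that illumination and increased firing do not automatically produce a rhythm.

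The likeliest explanation is a real difference between the layers. Because the ramp imposes no frequency, the roughly 67 ms periodicity must arise in the tissue. At 8–10 days, superficial pyramidal neurons and their local circuits can evidently organise sustained excitation into beta-range firing, plausibly through intrinsic membrane properties, recurrent excitation and feedback inhibition, whereas deep neurons fire more without that timing. This supports superficial neurons as a driver of the rhythm, although showing that spontaneous beta activity requires them would take a silencing experiment.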